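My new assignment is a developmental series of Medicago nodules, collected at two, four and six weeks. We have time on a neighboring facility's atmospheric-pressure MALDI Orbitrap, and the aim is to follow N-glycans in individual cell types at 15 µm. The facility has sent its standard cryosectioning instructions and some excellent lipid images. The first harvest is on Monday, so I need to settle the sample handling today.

Every harvest must go into 10% formalin for 24 hours and then be processed into paraffin. A different ion source cannot detect glycans that were never released. With unfixed cryosections I could get nothing, perhaps because washing removes the glycoproteins or drying hides their glycans.

I will put 7 µm sections of all three ages on one slide, then bake, dewax and rehydrate them. After 30 minutes of steaming in citraconic buffer near pH 3, the slide goes directly to the desiccator. Exchanging into water would remove the acidity that PNGase H+ needs. I will spray that enzyme at about 100 U/mL, allow two hours in a humid box at 37°C, coat with CHCA and collect positive ions.

This advice rests on little evidence, and not every lab finds the same, so I will try a spare nodule on this instrument. Xylosylated and core-fucosylated sodium adducts should match within 3 ppm and be absent from cracks. A nearly blank result sends me back to fixation, retrieval and pH.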